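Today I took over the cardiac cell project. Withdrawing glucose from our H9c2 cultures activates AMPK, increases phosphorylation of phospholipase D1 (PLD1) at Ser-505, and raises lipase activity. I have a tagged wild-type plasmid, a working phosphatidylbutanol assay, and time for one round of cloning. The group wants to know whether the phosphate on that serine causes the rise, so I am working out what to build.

I should make S505Q, putting glutamine in place of the serine. Habit would have me order alanine, but S505A reportedly has no basal lipase activity. A dead lipase would stay flat after glucose withdrawal whatever the phosphate does, and I would mistake that for an answer. Glutamine cannot be phosphorylated either, yet it leaves PLD1 working at rest.

The evidence for this is thin, so I will verify it in fed cells first. With expression matched, I need (M − V)/(W − V), where M, W and V are the activities with mutant, wild type and empty vector. Subtracting V stops the cells' own PLD from flattering a dead construct. I want a value within replicate variation of one.

Only then will I withdraw glucose, recording absolute activities and fold changes. A normal baseline with no rise would support our idea, provided AMPK still switches on and the mutant's phosphorylation drops.

If we move on to an untested serine, I will clone alanine and glutamine together and let resting activity decide, since resemblance to serine guarantees nothing.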